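Dear student,

It is easy to read a negative organoid experiment as proof that a compound is useless, especially when the control works. Yet a compound that enhances regeneration one day after passaging can look inactive once the cultures have settled, probably because it only prolongs a stress response that has by then subsided.

People screening Trichoderma for enzyme secretion risk a similar mistake. Improved variants can match their parent while very young, probably because the machinery they improve is not yet stretched. Both negatives describe an undemanding moment.

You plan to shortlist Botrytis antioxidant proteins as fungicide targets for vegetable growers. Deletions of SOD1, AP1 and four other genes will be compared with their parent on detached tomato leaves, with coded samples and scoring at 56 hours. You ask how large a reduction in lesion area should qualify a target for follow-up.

Any cutoff would reject candidates on one sheltered test, and functions needed in adversity are undervalued in shelter. Your leaves stand where the settled organoids and young fungi stood, perhaps because their oxidative burst is weak, though that is untested. You could discard worthwhile targets.

Detached tomato largely hides detoxification defects, including the attenuation that ap1 shows on attached bean and Nicotiana benthamiana. Changing the timing helps in those other fields, but you need to change the host. Run both plants and attached Arabidopsis alongside tomato three times, normalising to the parent within each host and run. Fit strain × host, and retain targets with a reproducible defect on any relevant host. Then ask whether Arabidopsis with an impaired burst rescues those mutants proportionally more than the parent.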